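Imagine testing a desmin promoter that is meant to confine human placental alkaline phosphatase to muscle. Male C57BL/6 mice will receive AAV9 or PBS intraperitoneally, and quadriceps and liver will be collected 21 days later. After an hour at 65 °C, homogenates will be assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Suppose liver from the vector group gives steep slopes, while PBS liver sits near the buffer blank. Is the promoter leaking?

The answer follows from what contributes to a slope. Substrate can break down in buffer, be cleaved by the tissue's own activity, or be cleaved by reporter. Calling those rates b, e and r, a treated well measures b + e + r, a PBS well from the same organ measures b + e, and the blank measures b.

Heating and L-homoarginine are meant to bring e close to zero. In male C57BL/6 mice, kidney is the organ where a high reading persists without vector, so a kidney claim needs both an excess over vehicle kidney and independent evidence of reporter. The organ in question here is liver, which has no comparable background under this protocol. The PBS livers bear that out: b + e is about equal to b, so e is negligible. The steep slope in treated liver must then come from r, and the usual calculation applies.

1. Load equal protein, such as 30 µg per well, and fit fluorescence against time over the linear part of each trace.

2. Subtract the buffer slope from all samples and placental phosphatase standards.

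3. Fit the corrected standard slopes against enzyme amount. Dilute and repeat any sample that falls above that range.

4. Divide each corrected sample slope by the standard curve's slope per unit of enzyme, then by the protein actually loaded. For 30 µg, divide by 0.030 mg to obtain reporter per milligram.

5. Summarize liver and quadriceps across mice, showing the PBS values next to them. The comparison describes expression from this vector at this dose, reflecting both delivery to each organ and promoter activity within it.

Credit the liver signal to the reporter, and report that the promoter is leaky in liver under these conditions.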